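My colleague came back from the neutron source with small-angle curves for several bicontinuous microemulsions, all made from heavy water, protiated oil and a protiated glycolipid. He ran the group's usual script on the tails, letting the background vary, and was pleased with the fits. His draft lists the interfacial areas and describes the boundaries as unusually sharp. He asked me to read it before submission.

The sharpness claim should go. Bulky sugar heads probably contribute extra high-q intensity, which depresses fitted roughness t and raises area S/V, while a free background conceals the misfit. He should constrain that background independently, subtract it, refit, and see whether q⁴exp(q²t²)I levels off past the peak. He should also evaluate (d/2)(S/V)/[φ(1−φ)], taking the period d from the peak and φ as oil/(oil + water) by volume. Anything well beyond 6–7 suggests overestimated area. Level curves justify only apparent values. For the others, he should drop t and remove or flag S/V.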